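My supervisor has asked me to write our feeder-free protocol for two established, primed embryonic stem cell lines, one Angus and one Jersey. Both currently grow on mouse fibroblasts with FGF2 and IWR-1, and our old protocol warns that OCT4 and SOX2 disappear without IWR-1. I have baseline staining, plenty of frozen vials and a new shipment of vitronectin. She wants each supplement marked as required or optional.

I cannot just copy that warning, because it describes cells on feeders. The fibroblasts probably provide the WNT that IWR-1 blocks. Primed cells can make their own, but on vitronectin with FGF2 and Activin A it may be too little to matter.

1. I will adapt both lines to vitronectin in N2B27 with 1% low-fatty-acid bovine serum albumin, 20 ng/mL FGF2, 20 ng/mL Activin A and 2.5 µM IWR-1. Essential 6 and knockout serum replacement are poor stand-ins. I will split 1:5 to 1:10 every three to four days, with 10 µM Y-27632 at seeding. Flattening into a monolayer is normal.

2. For the decisive test, I will give each line IWR-1 alone, 3 µM CHIR99021 alone, both, or neither. CHIR99021 activates WNT, so it separates cells that lack the signal from cells that have stopped responding. Feeder cultures deprived of IWR-1 will be my positive control.

3. After four to five passages, I will compare growth and stain for OCT4 and SOX2. I expect loss in the feeder control and with CHIR99021 alone, and retention everywhere else. Other groups have had mixed outcomes, so our own wells must decide. If markers fade with neither compound, IWR-1 stays, and I will look for surviving feeders or endogenous WNT activity.

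4. I will remove each growth factor separately. I expect death after about two passages without FGF2 and differentiation without Activin A. TGFβ1 at 3 ng/mL will not replace Activin A, though more might.

5. If withdrawal is tolerated, I will mark IWR-1 as optional for short-term feeder-free work and required for derivation and feeder culture. The evidence goes little further, so dropping it for good must wait for checks of karyotype, differentiation and stability beyond 30 passages.

The feeder explanation remains an inference, since I am also changing substrate and adding Activin A. To test it, I would match Activin A across conditions and try feeder-conditioned medium with and without IWR-1.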